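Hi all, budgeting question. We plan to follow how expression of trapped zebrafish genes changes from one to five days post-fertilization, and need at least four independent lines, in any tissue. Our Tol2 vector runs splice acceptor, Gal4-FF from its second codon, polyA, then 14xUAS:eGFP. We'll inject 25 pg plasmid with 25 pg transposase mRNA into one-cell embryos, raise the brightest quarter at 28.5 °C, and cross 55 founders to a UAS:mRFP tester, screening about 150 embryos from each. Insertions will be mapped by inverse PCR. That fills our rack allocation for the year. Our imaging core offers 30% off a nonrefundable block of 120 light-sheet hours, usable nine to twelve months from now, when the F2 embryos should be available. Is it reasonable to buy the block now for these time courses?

The discount only pays if we use more than 84 of the 120 hours, so we need good grounds to expect lines on schedule. Timing looks tolerable, since two generations at about three months each fit the window. Screening depth is also reasonable, because 150 embryos will usually reveal an insertion carried by a few percent of a founder's gametes. And with ordinary Tol2 transmission, 55 founders should give us plenty of insertions.

But we will be scoring fluorescence, so what must happen for an insertion to glow? Our Gal4-FF has no start codon. It must land in an expressed gene, in the right orientation and reading frame, and be made as a fusion to whatever protein sequence lies upstream. That fusion must then fold, reach the nucleus and activate UAS. Secreted or membrane-bound partners can prevent this, and Gal4-FF is a milder activator than Gal4-VP16, so scarce or impaired fusions may stay dark. Fourteen UAS repeats provide amplification, but they are also prone to silencing. We could therefore have many insertions and very few visible traps, and yields from vectors with their own start codon would be a poor guide.

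Would picking the brightest injected embryos protect us? Not reliably, because their eGFP could reflect leaky expression from unintegrated plasmid, or nearby enhancers acting on the UAS promoter, without any functional Gal4. The mRFP tester does distinguish those from real Gal4 activity, but only once the founders are grown. Accepting any tissue helps, yet we have no measured yield for this construct and no rack space for a second attempt.

We should not buy the block now. I am fairly confident of that decision, although a shortfall of lines is a risk and not a certainty. We can book hours, at full price if necessary, once the crosses have given four independent mRFP-positive lines.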